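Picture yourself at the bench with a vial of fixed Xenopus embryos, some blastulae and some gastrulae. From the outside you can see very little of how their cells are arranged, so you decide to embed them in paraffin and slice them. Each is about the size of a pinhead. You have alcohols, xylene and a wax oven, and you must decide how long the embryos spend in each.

You have probably been taught that lengthy xylene makes tissue brittle, so you might choose thirty minutes. With this much yolk, choose twelve to sixteen hours. Dehydrate for an hour in absolute ethanol and another in absolute isopropanol, clear overnight in pure xylene, and then allow one hour in wax at 65°C. The embryos are reported to cut better that way. Why? Possibly yolk needs that long to give up its alcohol and admit wax. The support is only observational, so try both times on siblings and see which keeps the yolk intact.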